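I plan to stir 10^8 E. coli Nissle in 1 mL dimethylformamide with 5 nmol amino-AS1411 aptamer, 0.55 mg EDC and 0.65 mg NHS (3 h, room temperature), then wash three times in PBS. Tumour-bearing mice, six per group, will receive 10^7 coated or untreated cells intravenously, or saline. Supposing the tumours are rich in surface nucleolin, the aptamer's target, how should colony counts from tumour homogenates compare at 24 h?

Colony counts depend on live bacteria, so first consider what survives the coating. Could the coupling itself damage the envelope? Roughly 3 mM EDC and 6 mM NHS in aqueous buffer might cost some viability, and surface DNA should matter little. The solvent is far more serious. Three hours in essentially neat dimethylformamide will disrupt membranes and denature proteins, killing virtually all the cells, and PBS washes cannot reverse that.

Your untreated cells skip this step, so you would be comparing dead bacteria with live ones that can multiply in the tumour. Nucleolin binding cannot make a dead cell form a colony.

To test targeting, couple in aqueous buffer, include mock-treated and scrambled-aptamer controls, and match doses by plating after coating.

As planned, expect few or no colonies from the coated group, much like saline, and substantial counts from the untreated group, however much nucleolin the tumours carry.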